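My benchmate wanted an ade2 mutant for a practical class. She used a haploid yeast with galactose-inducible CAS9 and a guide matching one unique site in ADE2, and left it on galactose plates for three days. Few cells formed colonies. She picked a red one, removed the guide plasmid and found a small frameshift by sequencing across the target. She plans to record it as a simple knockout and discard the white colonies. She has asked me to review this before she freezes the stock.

Her reading is sound. Low survival after days of induction would deserve a different interpretation in a diploid whose guide cut a dispersed family such as Ty1. There, breaks on many chromosomes cause rearrangements and probably also drive the loss of a heterozygous CAS9 copy. Even survivors without the gene then tend to carry several alterations.

Her guide cuts one unique site, so that source of widespread damage is absent. The poor survival has an ordinary explanation. Accurate repair restores the target, which is cut again, and cells generally grow only if an error destroys the site or the cutting system fails. A red colony with a small frameshift fits the first route. The white colonies probably escaped cutting or made a repair that preserved ADE2 function, and there is no reason to save them as a source of shuffled genomes.

She should streak the red clone to single colonies, confirm that it requires adenine and freeze it with its sequencing record. The white colonies can go, and a class strain needs no genome-wide survey.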